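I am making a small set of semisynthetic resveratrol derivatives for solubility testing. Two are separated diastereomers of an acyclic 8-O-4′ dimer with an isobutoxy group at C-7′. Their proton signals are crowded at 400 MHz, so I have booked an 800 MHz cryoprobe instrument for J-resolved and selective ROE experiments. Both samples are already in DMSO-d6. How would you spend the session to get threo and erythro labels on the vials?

Spend it on carbon spectra. In this solvent the two H-7′/H-8′ couplings are practically the same, and a stronger magnet will not pull them apart. ROE is equally uninformative. Conformational averaging is the likely, though unproven, reason, and replacing the 7′-hydroxyl with an ether does not cure the problem.

1. Acquire both carbon spectra at matched temperature and concentration, resolving a few tenths of a ppm.
2. Identify C-7′ and C-8′ through HSQC and HMBC. In isobutyl ethers, expect C-7′ near 84 ppm and C-8′ near 82, which reverses their order in the alcohols.
3. Provisionally label as threo the ether in which both shifts are higher, usually by 0.5–1 ppm. Use only references with the same substituent and solvent.
4. Repeat the proton spectra in acetone-d6 and see whether that ether has the wider H-8′ doublet.

The corresponding alcohols separate in acetone to roughly 7 Hz for threo and just below 6 Hz for erythro, but this check is untested for ethers. If your couplings stay equal or contradict the carbons, mark the labels as tentative.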